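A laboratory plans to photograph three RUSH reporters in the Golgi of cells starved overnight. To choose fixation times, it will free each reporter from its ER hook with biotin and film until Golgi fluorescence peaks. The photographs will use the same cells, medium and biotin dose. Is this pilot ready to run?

All three timings contain a common step, so any bias there affects them together. Reconstructions of an ancestral protein can similarly all misdate a mutation because they draw on one sparse set of sequences. Here starvation may slow unhooking, and three late reporters could be mistaken for generally slow ER export.

That error arises only when the delay is attributed to transport. This laboratory needs the total interval between adding biotin and filling the Golgi. Any slow release belongs in that interval, and will recur when the photographs are taken.

The pilot is ready. Image about once a minute, locate the Golgi with a marker, and fix each reporter at its own typical peak time.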